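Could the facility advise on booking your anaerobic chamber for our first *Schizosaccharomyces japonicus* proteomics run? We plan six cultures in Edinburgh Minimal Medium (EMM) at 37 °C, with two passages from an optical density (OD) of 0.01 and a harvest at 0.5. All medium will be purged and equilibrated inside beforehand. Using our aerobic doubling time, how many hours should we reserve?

Dissolved oxygen is what most users worry about, but your purging and equilibration address that.

Your timetable, however, imports a rate from conditions other than those of the run. Any error in a rate compounds over successive doublings, and if growth stops, no booking is long enough. You could reach harvest day with six thin, arrested cultures.

This yeast can indeed approach aerobic rates in anaerobic EMM at 37 °C, without sterol supplements. Experience differs between laboratories, though, for reasons not established, so matching the temperature is no assurance.

Please book a pilot first. Run EMM and yeast extract with supplements (YES), both in air and in our chamber, taking anaerobic measurements after an anaerobic preculture in the same medium. Record lag and plateau, and fit ln(OD) against time during exponential growth to get the slope μ. Provided that 0.5 lies within that phase, reserve lag + ln(50)/μ, plus the preculture time. If only anaerobic EMM fails, book using YES and its timings.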